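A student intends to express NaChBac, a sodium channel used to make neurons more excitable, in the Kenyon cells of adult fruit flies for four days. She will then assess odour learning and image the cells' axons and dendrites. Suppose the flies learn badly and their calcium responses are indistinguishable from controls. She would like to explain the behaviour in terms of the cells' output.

**1. Can she infer normal or excessive firing?**
She can infer neither. This treatment strongly suppresses Kenyon cell spiking and impairs learning while axonal and dendritic calcium looks normal.

**2. Would imaging cell bodies help?**
If she cannot patch, it can reveal a deficit, but a normal signal would not prove normal spiking.

**3. What should she base her explanation on?**
She should record somata in vivo at day four, applying identical current steps to expressing cells and identically induced controls, then compare counts of fast spikes, excluding slow plateaus.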